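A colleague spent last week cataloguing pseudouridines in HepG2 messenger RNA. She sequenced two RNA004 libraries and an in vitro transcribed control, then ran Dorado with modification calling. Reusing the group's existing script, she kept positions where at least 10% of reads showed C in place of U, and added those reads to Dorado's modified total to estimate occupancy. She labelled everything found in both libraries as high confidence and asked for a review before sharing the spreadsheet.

The spreadsheet needs rebuilding, chiefly because of the 10% filter. That rule suits RNA002. The newer basecalling frequently returns the correct U even when every molecule carries pseudouridine, so her script can throw away excellent sites. Adding the C reads is a second mistake, as it lets variants and mismapped reads inflate occupancy.

She should return to the unfiltered calls, drop genomic variants and count only reference-matching reads that Dorado classified as modified or canonical. Where there are at least 20, she should take the modified fraction and subtract the control's false-positive rate for the 9-mer centred there, with the same model and thresholds. Anything reaching 20% stays, ordered by that figure. Positions with many Cs but little Dorado signal belong on a separate list for testing.

Her confidence labels also need changing. Two libraries can repeat one artefact, so the top label requires outside support, such as a HepG2 chemical map.

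Evidence for this approach is limited and varies between groups. She should try it on matched modified and unmodified oligonucleotides for the sites she cares about most.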